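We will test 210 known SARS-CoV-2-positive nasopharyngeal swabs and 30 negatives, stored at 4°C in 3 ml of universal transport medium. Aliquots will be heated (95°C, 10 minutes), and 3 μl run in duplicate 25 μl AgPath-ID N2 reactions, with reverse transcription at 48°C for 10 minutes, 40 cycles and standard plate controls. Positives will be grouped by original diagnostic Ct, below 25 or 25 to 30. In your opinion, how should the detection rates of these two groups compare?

The comparison depends on how many cycles are lost by skipping extraction, and whether either group lacks that much headroom. A typical extraction puts the equivalent of roughly 10 to 20 μl of medium into a reaction, so using 3 μl costs about two to three cycles. Heating and storage might add one or two more. A sample originally at Ct 25 should therefore appear at around 28 to 30, and one at Ct 30 at around 33 to 35.

Unpurified swab fluid also brings inhibitors and RNases, which could cause false negatives. To remove many samples from the weaker group, these would have to cost several further cycles, roughly another tenfold loss or more. That is unlikely for ordinary specimens. The secretions are already dispersed in 3 ml, the medium makes up only 12% of the reaction, and universal transport medium lacks the guanidinium that makes lysis media strongly inhibitory. Heating denatures many interfering proteins, and although some RNase activity survives, the short N2 target tolerates considerable fragmentation. An occasional very mucous or bloody swab could fail, most probably one near Ct 30, but such failures should be scattered.

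Both groups should therefore be detected at high and similar rates: essentially 100% below Ct 25, and roughly 90 to 100% at Ct 25 to 30. The lost sensitivity will show mainly as later Ct values in both groups. Substantial dropout would be expected only above an original Ct of about 32 to 33, outside the range being compared.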